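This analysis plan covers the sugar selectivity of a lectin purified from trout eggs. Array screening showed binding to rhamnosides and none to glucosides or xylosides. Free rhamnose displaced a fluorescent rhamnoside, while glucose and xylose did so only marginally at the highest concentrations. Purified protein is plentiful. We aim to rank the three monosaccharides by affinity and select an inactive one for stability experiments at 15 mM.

Ranking by displacement could label a sugar inactive when it binds as tightly as rhamnose. The array offers no safeguard, because a separate site that buries the anomeric hydroxyl would neither accept printed glycosides nor hold the probe. We will therefore rank by directly measured dissociation constants (Kd).

**Measurement.** Each free sugar will be titrated calorimetrically into 50 µM lectin, using twenty 2 µL injections at 20–50 mM in matched buffer. We will subtract buffer-only titrations and adjust concentrations to end severalfold above Kd. Flat results require confirmation at a second temperature.

**Fitting.** Where n[protein]/Kd is below 1, we will fix the stoichiometry n at several plausible values and check that Kd is stable.

**Interpretation.** IC50 and Kd will each be normalised to rhamnose. A much larger IC50 ratio will trigger retitration with saturating rhamnose in cell and syringe, where independent binding should persist. Binding alone will not establish a natural ligand.

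**Control selection.** We will require negligible occupancy, 15/(Kd + 15) with Kd in mM, and screen further sugars if neither qualifies.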